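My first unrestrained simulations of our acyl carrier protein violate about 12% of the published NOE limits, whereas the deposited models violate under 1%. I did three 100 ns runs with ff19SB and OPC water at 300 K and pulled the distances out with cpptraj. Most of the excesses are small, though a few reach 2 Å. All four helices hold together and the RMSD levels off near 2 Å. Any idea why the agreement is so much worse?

My best bet is that you are comparing plain average distances with the NOE limits. The NOE weights short distances heavily, so the appropriate quantity is the mean of r^-6, raised to the power -1/6. A pair spending half its time at 3 Å and half at 7 Å averages 5 Å, but has an effective NOE distance of 3.4 Å. Recalculate from the per-frame distances, dropping the first 10 to 20 ns and pooling all three runs before taking the root. NOEs are ensemble averages, so scoring runs separately overstates violations when they visit different conformations.

Next, check equivalent protons and atom names. Methyls, aromatic ring pairs and methylenes without stereospecific assignments need treating as groups, using the authors' convention of summing, averaging or pseudoatoms with corrections. Older HB1/HB2 names can also map wrongly onto Amber's HB2/HB3. The quickest test is to put the deposited models through your own script. If you don't recover their figure, fix the mapping or the violation cutoff, since papers often count only excesses above 0.3 or 0.5 Å.

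Some gap will remain, and that is normal. The deposited models were fitted to these limits, while your simulations are predicting them. A few percent of small violations would not worry me with a stable fold.

Map whatever still exceeds 1 Å onto the structure and compare runs. Violations that differ between runs suggest trapped rotamers or slow loops, which call for more sampling, say five 500 ns runs from different deposited models. Several on one residue may mean a misassignment, so see whether treating its protons as ambiguous clears them. If they recur around the conserved serine and the pocket between the helices, check that you simulated the same apo, holo or acylated form as the NMR sample. Match its pH, temperature and salt too, because these proteins are very acidic and often sensitive to divalent cations.

If a cluster survives all that, repeat with CHARMM36m and compare predicted chemical shifts with the measured ones. When both force fields break the same isolated restraint but reproduce the local shifts, the restraint itself deserves a look for misassignment or spin diffusion.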